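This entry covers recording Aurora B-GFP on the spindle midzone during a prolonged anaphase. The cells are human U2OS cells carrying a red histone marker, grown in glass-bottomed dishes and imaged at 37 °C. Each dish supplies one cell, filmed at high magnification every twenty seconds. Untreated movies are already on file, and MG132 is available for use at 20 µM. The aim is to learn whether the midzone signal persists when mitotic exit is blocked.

Most people would add MG132 as the sisters separate, and here that is correct. That timing fails when the drug acts slowly, as in Drosophila S2 cells, where one must dose many metaphases and keep those entering anaphase about 30–60 minutes later. These are U2OS cells, which respond promptly at this dose.

1. Choose a metaphase cell and have warmed drug solution ready, because adding it even 1–2 minutes after onset is too late.
2. Add MG132 to 20 µM at the first sign of separation. Enough securin has gone by then, while some cyclin B remains.
3. Note the time and keep filming with the drug present, so that inhibition continues.
4. Confirm that chromatids remain apart and condensed, without reforming nuclei, well after untreated cells would have exited. This distinguishes arrest from ordinary anaphase.
5. Measure the midzone only before the spindle reorganises, because each chromatid mass can build its own spindle.
6. Compare the signal with the untreated movies, because arrested cells retain Cdk1 activity and are only anaphase-like.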